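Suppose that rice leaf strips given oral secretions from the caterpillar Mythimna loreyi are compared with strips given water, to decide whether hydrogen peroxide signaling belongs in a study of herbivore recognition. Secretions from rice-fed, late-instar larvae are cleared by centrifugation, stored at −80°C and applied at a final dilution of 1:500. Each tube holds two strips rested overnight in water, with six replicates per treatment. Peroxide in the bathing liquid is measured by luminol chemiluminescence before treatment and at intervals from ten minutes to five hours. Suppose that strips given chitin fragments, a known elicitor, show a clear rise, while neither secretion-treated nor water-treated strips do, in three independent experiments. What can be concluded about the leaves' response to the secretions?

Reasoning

The chitin response shows that the strips are alive, can produce peroxide after their overnight rest, and release enough to be detected. Three experiments with six replicates make it unlikely that a comparable rise was missed by chance. Timing seems adequate too, because elicitor bursts generally last tens of minutes, and sampling from ten minutes to five hours should catch at least part of one.

The secretions might be too dilute or have deteriorated. Storage at −80°C should preserve most elicitors, so deterioration is unlikely. Dilution and clearing limit any conclusion to the soluble fraction at this dose, but do not invalidate the measurement.

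What the chitin tubes cannot show is whether peroxide remains detectable with secretion present. Luminol reports what survives in the bath, which is production minus removal, and it does so through an oxidation that other substances can suppress. Caterpillar regurgitant is a mixture of gut fluid, saliva, microbes and digested leaf, and can contain catalase, peroxidases and antioxidants. Centrifugation leaves soluble enzymes in place, and freezing preserves them.

Would that matter at 1:500? An antioxidant starting at one millimolar would end up at two micromolar, comparable to the peroxide concentrations such assays detect. Catalase is not used up as it works, so even a trace could keep removing peroxide over minutes to hours. The leaves could therefore respond while the bath reads like water, and with water already near background, suppression would be hard to notice.

The supported conclusion is only that no peroxide rise was detected in the bath with this preparation. I cannot tell whether masking occurred, but I am confident the risk is too plausible to justify dropping peroxide signaling. I would add a known, chitin-sized amount of peroxide to diluted secretion and to water, following recovery over the same period, and also test strips with chitin plus secretion. Lost signal would leave the negative uninterpretable, whereas intact signals would support little or no extracellular burst at this dose.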